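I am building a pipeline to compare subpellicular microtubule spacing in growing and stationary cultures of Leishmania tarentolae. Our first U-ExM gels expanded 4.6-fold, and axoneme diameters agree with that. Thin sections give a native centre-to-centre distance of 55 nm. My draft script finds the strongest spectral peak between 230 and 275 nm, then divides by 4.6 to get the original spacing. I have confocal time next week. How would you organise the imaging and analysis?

The most important change is to let the images set your window. Structures in the same cell can expand by different amounts. The Trypanosoma brucei corset shows a period near 300 nm, apparently sixfold, while the gel, cell length and round axonemes suggest about 4.7-fold. A similar departure would put your peak outside 230–275 nm, yet your script would still return a number. You cannot borrow the sixfold value either, because it may not hold for your species or protocol.

1. Prepare both cultures identically. Fixing in solution largely preserves shape, whereas adhering live cells to glass flattens them. Concentrated sucrose shrinks gels by about a tenth, so keep mounting consistent.
2. Image with a pinhole near 0.4 Airy units, 50–100 nm pixels and 100 nm z-steps.
3. For each condition, select about ten patches close to the coverslip, with microtubules parallel to the image plane. Avoid tight bundles, which remain unresolved.
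4. Make average-intensity projections of just that microtubule layer.
5. Calculate each two-dimensional Fourier transform. Search at right angles to the microtubules across 0.8–2 times the predicted 253 nm, roughly 200–510 nm.
6. Write down the dominant band's limits in every patch, converting with period = 1/frequency.
7. Reconstruct one image from that band and another from everything else. Accept the band if the first reproduces the stripes and the second mostly lacks them.
8. Centre the automated window on the measured mean, and make it cover the variation in both conditions.
9. Report the expanded periods, the apparent local factor (period divided by 55 nm, for the condition your sections represent) and the gel factor.

Remove the final division by 4.6, since it does not reliably recover native spacing. Call the local factor apparent, because any shrinkage in your thin sections would inflate it without changing the period you observe.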